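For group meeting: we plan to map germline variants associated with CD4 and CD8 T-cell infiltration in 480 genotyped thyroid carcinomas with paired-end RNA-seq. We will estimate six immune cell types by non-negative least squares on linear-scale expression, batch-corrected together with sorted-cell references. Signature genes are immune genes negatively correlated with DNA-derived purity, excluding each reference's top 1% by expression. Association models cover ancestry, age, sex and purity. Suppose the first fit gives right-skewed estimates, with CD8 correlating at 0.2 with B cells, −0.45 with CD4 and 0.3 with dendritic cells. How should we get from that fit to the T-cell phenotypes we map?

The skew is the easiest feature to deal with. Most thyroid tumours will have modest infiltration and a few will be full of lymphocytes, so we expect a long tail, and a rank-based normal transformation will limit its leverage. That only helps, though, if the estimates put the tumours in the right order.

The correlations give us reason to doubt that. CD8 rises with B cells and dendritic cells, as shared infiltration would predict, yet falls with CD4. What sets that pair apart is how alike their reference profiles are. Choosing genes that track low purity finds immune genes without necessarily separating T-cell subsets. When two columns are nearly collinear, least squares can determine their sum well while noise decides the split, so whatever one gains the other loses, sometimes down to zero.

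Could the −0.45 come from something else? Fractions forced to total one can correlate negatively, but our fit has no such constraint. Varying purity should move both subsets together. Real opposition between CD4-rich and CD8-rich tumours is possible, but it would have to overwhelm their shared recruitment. What about a few transcripts dominating the squared error? We excluded the genes highest in the references, but the residuals also depend on the tumours. A gene that is extreme only in tumours survives that filter and can drag the shared T-cell signal towards whichever profile fits it better. That artefact would be removable, so it deserves attention before we interpret or merge anything.

We will collect each tumour's top signature gene, delete all of them from every sample and reference, and refit, continuing until the correlation clears a rough threshold of −0.3. Clearing it does not prove accuracy, so we will confirm that subset markers remain and compare with staining where available. We then rank-normalise and map the two refitted estimates, using total T cells only if the split cannot be rescued.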